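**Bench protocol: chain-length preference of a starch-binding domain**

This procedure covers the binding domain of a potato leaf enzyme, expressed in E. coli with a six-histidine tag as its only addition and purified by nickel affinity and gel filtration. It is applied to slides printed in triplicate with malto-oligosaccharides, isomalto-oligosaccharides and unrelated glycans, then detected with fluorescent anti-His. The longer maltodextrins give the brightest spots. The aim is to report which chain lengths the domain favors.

Fluorescence on an array marks where tagged protein remains after washing, whichever part of it made contact. When the tag is maltose-binding protein, it binds starch fragments itself, and can do so even in 10 mM maltose. Those fusions need 10 mM maltotriose during binding and 1 mM in washes. This construct carries only six histidines, which form no maltodextrin-binding site, so use the standard procedure and read the spots normally.

1. **Dilute the domain in PBS at pH 7.4 with 0.1% BSA.** The albumin reduces nonspecific adsorption. Add no competing sugar, since it could suppress the binding you want to measure.

2. **Apply several concentrations to separate blocked subarrays.** Incubate for about an hour in a humid chamber to prevent drying. A dilution series reveals preferences that a saturating concentration would hide.

3. **Give one subarray buffer without the domain.** This will expose spots that fluoresce by themselves or bind the antibody directly.

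4. **Rinse, then apply anti-His equally to all subarrays.** Identical detection keeps their intensities comparable.

5. **Wash twice with buffer containing 0.01% Tween-20, once without detergent, and spin dry.** Keep the timing constant, because weakly bound protein is lost as washing continues.

6. **Scan below detector saturation and subtract local background.** Clipped signals would make the best ligands look equal.

7. **Keep glycans positive in all three spots and negative with antibody alone.** This excludes dust, printing faults and detection artifacts.

8. **Plot mean intensity against chain length at each concentration.** A trend that holds across dilutions is more convincing than one bright spot. If the longer maltodextrins still lead, report that as the domain's preference on this array. Describe it as relative binding, because printing density and accessibility also affect brightness.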